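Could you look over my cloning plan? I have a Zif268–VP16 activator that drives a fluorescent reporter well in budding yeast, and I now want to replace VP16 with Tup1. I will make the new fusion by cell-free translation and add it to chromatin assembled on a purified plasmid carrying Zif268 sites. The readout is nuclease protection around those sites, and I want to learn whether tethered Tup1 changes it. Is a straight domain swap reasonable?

Yes, make the swap. Zif268–Tup1 is a problem inside living yeast, where it can stall growth even though the matching activator is tolerated. The likely reason is that its nine-base site occurs by chance around the genome, bringing the corepressor to genes the cell needs. For that use you would build on TetR instead. Your fusion, however, is made and assayed without cells, so there is no growth to lose. Keep Zif268, confirm that the fusion binds your template, and compare its protection pattern with that of Zif268 alone.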